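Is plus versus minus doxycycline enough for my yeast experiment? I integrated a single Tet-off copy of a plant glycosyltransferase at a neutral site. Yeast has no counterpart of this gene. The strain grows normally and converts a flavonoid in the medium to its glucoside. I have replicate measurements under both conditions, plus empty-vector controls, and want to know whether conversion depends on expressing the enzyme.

Yes, it is. That comparison misleads when a regulatable promoter replaces the native control of an organism's own gene. The untreated strain may then be partly defective already, so you need wild type and a native-promoter add-back to see the whole effect.

Your enzyme is foreign to yeast, so there was no native regulation or allele to lose. Go ahead and divide glucoside per cell with doxycycline by the value without it, and give a confidence interval across independent cultures. Use the empty-vector samples for background, and confirm that the transcript falls.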